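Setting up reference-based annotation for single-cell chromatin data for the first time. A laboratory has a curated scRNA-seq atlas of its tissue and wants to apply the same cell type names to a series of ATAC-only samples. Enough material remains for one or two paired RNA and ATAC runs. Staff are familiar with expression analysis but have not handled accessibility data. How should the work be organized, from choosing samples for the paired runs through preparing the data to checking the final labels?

Use the paired runs as a bridge between the atlas and the ATAC-only samples. Seurat's bridge integration with Signac suits staff who know expression analysis. Choose two samples that together cover all expected cell types and conditions, since missing populations will be mislabelled. Aim for 5,000 to 10,000 nuclei each, and practise the isolation on spare tissue first.

Process the paired RNA as usual and confirm that the atlas labels fit. For ATAC, start by requiring 1,000 to 3,000 fragments per nucleus and a Signac TSS enrichment above 2 to 3, adjusting to each sample's distribution. Remove doublets, call peaks per cell type with MACS, and count every sample against one merged peak set on the same genome build. Also compute gene activity scores (fragments over each gene body plus 2 kb upstream), and start with these as the ATAC input for both bridge and queries. They can transfer labels more accurately than peaks, probably because pooling by gene reduces sparsity. Keep barcodes attached throughout. TF-IDF and LSI replace normalization and PCA, typically using dimensions 2 to 30 because the first tracks depth.

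Before mapping the series, treat one paired run as ATAC-only, map it through the other, and compare predictions with its RNA labels. Repeat with peaks and keep the input with lower error averaged across cell types, since the better choice may depend on tissue and depth. With one run, hold out a fifth of the cells, accepting a more optimistic estimate. Use the results to set confidence cutoffs and merge subtypes that cannot be distinguished.

Finally, inspect marker coverage, motif enrichment and proportions per sample, leaving doubtful cells unassigned. If the paired runs fail, direct transfer from the atlas through gene activity scores usually recovers the broad types.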